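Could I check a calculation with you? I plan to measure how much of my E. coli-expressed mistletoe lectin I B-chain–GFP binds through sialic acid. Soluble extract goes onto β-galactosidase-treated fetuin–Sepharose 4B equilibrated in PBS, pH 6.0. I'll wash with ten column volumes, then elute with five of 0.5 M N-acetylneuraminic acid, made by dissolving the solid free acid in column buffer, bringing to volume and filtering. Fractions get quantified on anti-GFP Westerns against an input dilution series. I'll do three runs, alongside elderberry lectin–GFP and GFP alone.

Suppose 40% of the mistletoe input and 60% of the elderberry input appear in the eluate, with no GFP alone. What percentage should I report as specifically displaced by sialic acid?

You couldn't report any percentage as specifically displaced by sialic acid from those runs. The 40% and 60% would only be the amounts recovered in a strongly acidic eluate.

I'm looking at how you make the eluent. N-acetylneuraminic acid has a pKa of about 2.6, and you're putting 0.5 M of the free acid into PBS with only about 10 mM phosphate. That overwhelms the buffer, so I'd estimate a pH of roughly 1.5 to 2. Acid that strong strips most lectins from their ligands, whichever sugar they were holding, and can release protein stuck nonspecifically too.

Would the controls tell us the difference? Elderberry lectin would come off through either competition or acid. GFP alone presumably washes through beforehand, so its absence says nothing about how bound protein is released. The Western will still detect acid-denatured GFP, and all three runs could agree nicely while sharing the same artifact.

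I'd titrate the sialic acid to pH 6.0 with NaOH before bringing it to volume. That adds about 0.5 M sodium, so run a parallel column eluted with 0.5 M NaCl in the same buffer at pH 6.0. A separate lactose elution would also help, since this B-chain binds galactose as well. Then subtract the percentage of input released by the salt control from that released by neutralized sialic acid, and report the difference as specifically displaced.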